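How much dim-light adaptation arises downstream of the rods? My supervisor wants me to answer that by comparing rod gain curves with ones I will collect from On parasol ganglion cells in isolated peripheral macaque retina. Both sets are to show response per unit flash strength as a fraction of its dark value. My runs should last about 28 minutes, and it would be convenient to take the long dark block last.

Every parasol point will be divided by that dark value, so its timing matters most. These cells show a small dip in gain in darkness, and the dip partly fills in after background light. A late denominator could push my whole curve down, and I would credit the difference to circuitry beyond the rods.

I need a before-and-after comparison in a fresh piece. I'll fix three flash strengths, as dark responses aren't linear, and calculate gain from baseline-subtracted spikes. My order will be darkness, a 28-minute dark wait, darkness, a reference at 0.05 photoisomerizations per rod per second, the backgrounds, the reference, and darkness. Gain on that dim reference is repeatable, which gives me a separate reading of stability.

If the reference or the pre-exposure dark values disagree beyond trial noise, I'll wait, retest, and drop cells that stay shifted. If everything matches, the long block can stay last. If only the final dark value changes, reordering is my first thing to try, without any guarantee. I'll then collect all dark responses up front, normalize to them, and watch for drift at the reference.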